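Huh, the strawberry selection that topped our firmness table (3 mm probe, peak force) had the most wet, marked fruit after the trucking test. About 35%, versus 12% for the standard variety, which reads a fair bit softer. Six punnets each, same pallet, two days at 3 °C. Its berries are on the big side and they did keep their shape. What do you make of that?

It sounds like firm flesh under a fragile skin. Peak force with a 3 mm probe largely reflects the flesh, which fits the berries keeping their shape, whereas wet marks often come from skin rubbing through in transit. I'd consider three causes, in this order.

1. Weak skin would show as shallow, weeping scuffs. Give 20 to 30 berries of each variety the same gentle rub or brief spell on a shaker, leave them on white paper overnight, and score leakage. If the selection does worse, add that test to your routine screening. For larger numbers, trained assessors can score a thumb rub from 1 (very fragile) to 9 (very strong). Keep skin and flesh as separate traits, since selecting for one won't always improve the other.

2. Big berries may press against the lid or roll around in a loosely filled punnet, giving marks at the contact points. Compare fruit of matched size, and try a padded single layer.

3. The fruit may have been riper or wetter at packing, since firm berries can pass as sound when overripe. Pick both dry at the same colour, and check whether the wet patches grow mould after two days at room temperature.

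Check that the gap holds across most of the six punnets, then repeat on two more picks. If packaging or earlier picking closes it, the selection may still ship well. Otherwise, trust the trucking result over the firmness table, and consider crossing it to something with tougher skin.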